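Holding a wound open in Hydra is meant to induce extra heads after the original head and foot are removed. Early Wnt gene activity seems to announce success, yet one strain shows it without making extra heads, possibly because of stronger inhibition.

Immunologists ranking donors' responses to IL-13 meet a similar problem. A shortened receptor lets B cells fire the first signal, STAT6 phosphorylation, while suppressing later responses, so poor responders can rank highly. Both measurements are taken before the point of failure.

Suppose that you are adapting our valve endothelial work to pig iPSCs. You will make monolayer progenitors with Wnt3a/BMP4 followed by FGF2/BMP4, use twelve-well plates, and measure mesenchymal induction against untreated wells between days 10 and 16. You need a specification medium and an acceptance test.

Day-10 markers belong with Wnt and STAT6, whereas durable controls correspond to heads and completed responses. Relying on markers could admit unstable batches and understate induction.

Human cells specified with VEGF, BMP4 and TGFβ1 can pass staining yet become mesenchymal by day 16, probably driven by the latter two factors. Results are inconsistent across labs, and both the risk and the remedy need testing in pig.

1. On day 4, replate on Matrigel at 100,000 cells/cm², with 10 µM Y27632 for one day.
2. Specify in E6 with 100 ng/mL VEGF alone, and measure yield on day 10.
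3. Keep controls in that medium. For induction, replace VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.
4. Accept the protocol only if day-16 controls preserve their day-10 shape, PECAM1 and nuclear NFATC1.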